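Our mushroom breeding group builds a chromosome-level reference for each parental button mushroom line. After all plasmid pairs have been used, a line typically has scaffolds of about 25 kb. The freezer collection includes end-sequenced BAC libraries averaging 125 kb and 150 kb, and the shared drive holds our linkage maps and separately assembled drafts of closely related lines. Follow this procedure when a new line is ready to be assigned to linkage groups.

1. Choose a related line's draft whose marker order agrees with the new line's map. A rearranged guide would impose false order, whereas a patchy one still crosses many of your breaks.
2. Align your scaffolds to it and chain strong matches into unique anchors. Base the identity limit on single-copy regions, and permit short interruptions because repeats vary between lines.
3. Link scaffolds that follow one another on a single guide scaffold, given two pieces of evidence. Never skip this stage. Our BACs reach across five or six scaffolds, so using them first can sort adjacent pieces into separate chains, each padded with gaps where the others belong. Extra BAC ends are no dependable cure.
4. Record only order, direction and estimated distance. Leave gaps as Ns so that the parents' sequence differences remain genuine.
5. Add the 125 kb library, then the 150 kb library, then the markers, because each scale builds on the previous one.
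6. Check for excess total length and plot genetic against physical positions, since support for this procedure comes from plants and is limited.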